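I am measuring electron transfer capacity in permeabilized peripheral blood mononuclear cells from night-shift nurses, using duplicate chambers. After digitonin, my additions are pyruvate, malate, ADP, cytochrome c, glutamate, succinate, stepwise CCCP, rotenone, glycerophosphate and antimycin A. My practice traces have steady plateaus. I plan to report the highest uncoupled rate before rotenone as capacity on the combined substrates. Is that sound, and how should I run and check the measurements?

Titrate CCCP to the highest stable flux with pyruvate, malate, glutamate and succinate present, and use that plateau as you planned. A fully fuelled rate can be misleadingly low in these cells when 0.5 mM octanoylcarnitine is added during uncoupled respiration. Your additions contain no octanoylcarnitine, so that concern does not apply, and your chambers can remain duplicates.

1. Load equal, counted numbers of cells and follow your order through succinate. Watch the response to cytochrome c, because a marked rise suggests damage to the outer mitochondrial membrane. Record the steady rate after succinate as the ADP-stimulated reading.

2. Add CCCP in small increments, letting the signal settle each time. Stop when another increment gives no further rise. Too much uncoupler depresses respiration, so take the highest plateau even if it precedes the last injection.

3. Add rotenone and glycerophosphate, then test whether more CCCP is needed, since the best dose can change with the substrates. The two chambers should agree in this state. If they do not, check for insufficient uncoupler. Compare their earlier plateaus too, because agreement under rotenone says nothing about the NADH pathway.

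4. Finish with antimycin A. Subtract the remaining oxygen consumption from the ADP-stimulated reading to get P, and from the uncoupled plateau before rotenone to get E. Express both per million cells.

5. Work out (E − P)/E. A small margin of around 0.1 is plausible in these cells, although that guide is thinly supported and individuals vary widely. Your own duplicates will show how repeatable it is. If E falls clearly below P, inspect the trace for drift and review the CCCP dosing.

6. Average the duplicate values of E and report the result as electron transfer capacity with NADH-linked substrates plus succinate.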